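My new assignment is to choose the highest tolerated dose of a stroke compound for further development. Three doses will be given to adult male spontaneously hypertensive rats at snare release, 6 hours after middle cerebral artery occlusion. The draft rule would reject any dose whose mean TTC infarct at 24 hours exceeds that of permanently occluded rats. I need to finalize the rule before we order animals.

That rule could make me reject three harmless doses. Reopening at 6 hours alone gives about one and a half times the permanent infarct in this model. Results vary by lab, so I'll first compare real and sham release in randomized rats, with reflow confirmed and slices read blind. I won't call any excess additional tissue loss without looking at 7 days or later. The permanent group stays for reference, but I'll add vehicle rats reopened at 6 hours and flag a dose only for worsening infarcts relative to them.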